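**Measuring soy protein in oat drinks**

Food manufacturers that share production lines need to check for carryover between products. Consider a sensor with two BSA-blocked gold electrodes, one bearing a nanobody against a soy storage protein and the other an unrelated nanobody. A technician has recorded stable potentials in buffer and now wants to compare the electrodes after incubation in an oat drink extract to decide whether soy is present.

An immediate comparison could report soy that is absent or miss soy that is present. Brief contact with proteins can change the control's potential even after BSA blocking and thorough rinsing. Buffer checks cannot show this change, and subtraction carries it into the answer. To suppress it, soak both electrodes in 10 nM lysozyme in 1× PBS overnight at 4 °C, then rinse before recording baselines. This recipe is only a starting point for foods. Check that soy-free extract leaves the control flat and that added soy remains detectable.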